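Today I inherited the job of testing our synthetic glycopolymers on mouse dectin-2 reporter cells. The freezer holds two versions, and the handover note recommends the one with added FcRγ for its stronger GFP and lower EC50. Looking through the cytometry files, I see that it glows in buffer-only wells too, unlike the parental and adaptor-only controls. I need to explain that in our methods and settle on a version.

Ordinarily I would write "overexpression leak" and take the brighter cells, but that assumes buffer wells contain no ligand. They contain the cells' own glycans, which sensitized dectin-2 probably detects. Precedent is slim, so I'll check with 48 hours in 25 mM mannose, 25 mM galactose or plain medium, giving GFP time to clear, followed by a 16-hour mock stimulation. A mannose-only decrease that spares dectin-1 signaling would support recognition.

The lower EC50 could also hide poorer dose discrimination. I'll choose whichever version gives greater maximum mutual information between dose and single-cell GFP.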